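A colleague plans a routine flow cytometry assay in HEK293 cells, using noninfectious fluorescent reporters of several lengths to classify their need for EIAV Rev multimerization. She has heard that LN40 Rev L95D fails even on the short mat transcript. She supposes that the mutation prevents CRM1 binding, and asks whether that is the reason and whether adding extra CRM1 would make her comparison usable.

L95D does fail on mat in human cells, although mat tolerates poor multimerization. Lost CRM1 binding is a poor explanation, because in lysates the mutant still binds both CRM1 and the env-region response element. It does lose nuclear localization, and that causes at least part of the failure. A C-terminal SV40 nuclear localization signal partly corrects its distribution and brings back Mat expression without repairing self-association. Whether mislocalization explains everything is unsettled.

She should therefore drop the extra CRM1 and put that signal on both L95D and wild type. Each reporter needs its own comparison, since the tagged mutant does progressively worse on longer RNAs with no shared cutoff. The panel should also include mat and no-Rev samples.

Cytometry alone is insufficient, as cells can fluoresce normally despite reduced export. She should harvest parallel wells for nuclear, cytoplasmic and total RNA, expecting the tagged mutant to trail somewhat even on mat. She should then classify as dependent those reporters whose export deficit is clearly larger than mat's.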